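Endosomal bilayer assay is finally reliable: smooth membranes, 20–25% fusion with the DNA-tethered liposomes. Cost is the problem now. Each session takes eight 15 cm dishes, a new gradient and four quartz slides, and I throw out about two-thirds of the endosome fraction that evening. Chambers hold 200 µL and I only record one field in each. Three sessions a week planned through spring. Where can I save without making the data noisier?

Start with the two-thirds you throw away. Using it would take you from 24 dishes and three gradients a week to eight dishes and one gradient, and sharing a prep across sessions should make comparisons tighter.

1. Keep the fraction at 4 °C with protease inhibitors and make bilayers as needed. Don't freeze it, since thawed endosomes can form malformed bilayers that dock particles normally but don't support fusion. Refrigerated ones should last up to two weeks with a modest loss of activity, so compare treatments with same-day controls. DNA-tethered liposomes may respond differently from viral particles, so follow two preps from fresh with the same liposomes, checking smoothness, FRAP, docking, waiting times and your 20 to 25% fusion. If fusion falls quickly, group the sessions on consecutive days.

2. Shrink the chambers. Silicone wells or tape channels holding 20 to 50 µL could cut membrane and liposome use at least fourfold, and several fit on one slide. Reduce the footprint first, because a shallower chamber supplies less membrane per unit area at the same concentration. Keep them humid during incubation and recheck buffer exchange.

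3. Reuse the quartz, or replace it. For prism TIRF, clean slides with warm 2% Hellmanex, sonication, plenty of water and plasma, retiring them when scratches or background appear. For objective TIRF, No. 1.5 borosilicate coverslips are usually fine and much cheaper.

4. Record more events per chamber. If fusion starts on tethering or with a chamber-wide trigger, later fields will miss the early events, so use a larger camera area or cycle between positions if the kinetics are slow enough. For endpoint measurements, image five to ten fields before and after. These improve counting precision but aren't independent replicates.

Make one change at a time, starting with refrigeration and slide reuse, and keep the ratio of endosomes to synthetic lipid fixed. I wouldn't drop the gradient or shrink the harvest, since purity and recovery may suffer. Make fewer preps instead, while still testing each key comparison on at least three independent ones. Record each prep's fusion efficiency while fresh to catch drift through spring.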